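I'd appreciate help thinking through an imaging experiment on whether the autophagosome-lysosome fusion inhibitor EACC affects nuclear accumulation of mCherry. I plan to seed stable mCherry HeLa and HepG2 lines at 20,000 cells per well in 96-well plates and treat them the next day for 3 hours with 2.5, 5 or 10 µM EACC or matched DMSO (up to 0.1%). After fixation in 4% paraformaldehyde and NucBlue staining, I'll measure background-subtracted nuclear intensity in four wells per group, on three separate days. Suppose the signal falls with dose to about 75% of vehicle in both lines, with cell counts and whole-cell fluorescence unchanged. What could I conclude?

At about 27 kDa, mCherry passes through nuclear pores and distributes between nucleus and cytoplasm. Intensity within the NucBlue mask reports the nuclear pool, while whole-cell fluorescence tells you whether the total has changed.

DMSO could only explain the decline if its concentration rose with EACC without being matched in the controls. Yours is matched, so any solvent effect is shared, and 0.1% or less for three hours is mild for both lines anyway.

You could conclude that EACC reduces nuclear mCherry in a dose-dependent way, by about 25% at the top dose, in both HeLa and HepG2 cells. Unchanged cell counts and total fluorescence argue against cell loss, lower expression or general quenching, so the result indicates a shift in distribution towards the cytoplasm. Whether blocked autophagosome–lysosome fusion causes that shift is a separate mechanistic question. Report the nuclear and nuclear-to-whole-cell values relative to matched vehicle, averaging the four wells and treating the three days as your independent replicates.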